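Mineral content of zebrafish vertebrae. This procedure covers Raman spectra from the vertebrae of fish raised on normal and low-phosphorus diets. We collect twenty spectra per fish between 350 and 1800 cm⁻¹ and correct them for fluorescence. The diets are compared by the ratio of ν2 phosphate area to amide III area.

The usual approach integrates the whole ν2 band, which counts an organic-matrix shoulder at 380–410 cm⁻¹ as mineral. Poorly mineralised vertebrae are overestimated most, so a dietary effect can shrink.

1. Extract 375–500 cm⁻¹. Remove any remaining background with a line anchored near 370–378 and 495–505 cm⁻¹, because an anchor on the shoulder would subtract real phosphate.
2. Fit the mean spectrum with five non-negative Gaussians. Confine one to 388–397 cm⁻¹ so that it captures the matrix signal.
3. Start the four phosphate Gaussians near 420, 430, 450 and 460 cm⁻¹, adjusting as needed. Cap their widths, or they may absorb the shoulder.
4. Fit every spectrum with centres and widths held near the mean-spectrum values, which keeps noise from moving them.
5. Sum only the four phosphate areas, each 1.0645 × height × full width at half maximum, and divide by amide III. The fifth area is excluded because it is not mineral.
6. Confirm that residuals at 380–410 cm⁻¹ are featureless and that other starting values give the same sum. These checks matter because the method's limited support comes from mammalian bone.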